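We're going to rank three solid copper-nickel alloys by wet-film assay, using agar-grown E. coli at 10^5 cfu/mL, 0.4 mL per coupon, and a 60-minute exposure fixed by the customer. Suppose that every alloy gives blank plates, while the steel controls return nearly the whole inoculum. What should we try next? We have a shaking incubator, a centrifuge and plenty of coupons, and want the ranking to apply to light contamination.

Most people would first suspect a dead inoculum, but full recovery from steel would rule that out. You would need more measuring range, and the question is whether you can load more cells onto a bulk source without weakening its effect. Cells can drain a limited stock of a poison, but may make little impression on one that is constantly refilled.

Your alloys probably keep releasing copper throughout the hour. A calculation setting cellular binding capacity against a fixed amount of ions could therefore underestimate the kill, and talk you out of the easiest way to separate them. Reaching for the shaker brings a different error: liquid-grown cells are harder to kill, so the alloys would look weaker, and you might blame crowding.

On plain copper, agar-grown E. coli can keep approximately the same log reduction from 10^5 to 10^9 cfu/mL. Support for this is limited, experience elsewhere is mixed, and for copper-nickel I can only suspect it.

So harvest more agar plates into 1/500 nutrient broth and try 10^7, 10^8 and 10^9 cfu/mL on each alloy on the same day, with three independent cultures. Even a five-log kill should leave 4,000 survivors at the top density. Check that reductions and ranking stay steady across the countable densities before extending them, provisionally, to light contamination. Declare the raised inoculum as a modification of the standard.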